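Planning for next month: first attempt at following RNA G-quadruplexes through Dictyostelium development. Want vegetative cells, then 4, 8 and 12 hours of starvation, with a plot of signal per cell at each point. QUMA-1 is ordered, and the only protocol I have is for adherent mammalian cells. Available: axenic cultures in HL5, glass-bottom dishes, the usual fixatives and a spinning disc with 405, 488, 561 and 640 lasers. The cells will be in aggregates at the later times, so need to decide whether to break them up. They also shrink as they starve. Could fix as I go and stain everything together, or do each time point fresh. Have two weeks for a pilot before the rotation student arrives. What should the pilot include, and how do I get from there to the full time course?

I'll pilot vegetative and 12 hour cells, dissociating both by pipetting in phosphate buffer with 10 mM EDTA. In week one, I'll settle them on glass, compare 4% PFA (15 minutes, then 0.1% Triton) with cold methanol, and try 0.5, 1 and 2 µM QUMA-1, checking 561 and 640 excitation. Controls at both stages are RNase A/T1, DNase, buffer only and unstained cells, since HL5 adds autofluorescence. Dictyostelium RNA is guanine-poor, so DNA might supply much of the signal. DAPI will locate nuclei and confirm DNA digestion.

Week two tests fresh against stored fixed cells. If signal holds, I'll fix as I go and stain together. Otherwise, I'll stagger starvation so that everything finishes together.

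Then I'll run three independent time courses on non-nutrient agar, taking z-stacks of 100 cells per point. Counting only RNase-sensitive, DNase-resistant signal as candidate RNA quadruplexes, I'll plot integrated signal alongside signal per volume and a parallel total RNA stain, so shrinkage doesn't masquerade as unfolding.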